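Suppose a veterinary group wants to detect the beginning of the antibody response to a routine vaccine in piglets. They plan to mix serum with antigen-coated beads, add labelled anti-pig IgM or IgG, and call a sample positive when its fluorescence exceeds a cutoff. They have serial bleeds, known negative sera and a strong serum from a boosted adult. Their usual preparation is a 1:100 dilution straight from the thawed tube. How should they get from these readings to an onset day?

A bead reading consists of background plus signal from bound antibody. If something in serum suppresses that signal, we can write it schematically as:

reading = background + (unsuppressed signal × fraction retained).

In pooled C57BL/6 mouse sera tested against one viral protein on Luminex beads, active complement causes such suppression. At 1:20, unheated serum reads roughly a half to a tenth as high as heated serum.

Three things follow in that system. First, a large signal can suffer this loss and still exceed the cutoff, while a small one cannot. Strong controls pass, early IgM reads negative, and onset appears late.

Second, dilution reduces the antibody along with the interference. Abundant IgG recovers, but weak IgM remains undetectable from 1:20 to 1:160. The useful move is to inactivate complement by heating and keep the dilution low.

Third, heating raises the readings of negatives enough to shift the cutoff. Each preparation must therefore be judged against its own negatives.

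Whether pig serum behaves this way isn't established by the mouse findings, and results also differ from one laboratory to another. The group should therefore test the reasoning in its own assay:

1. Divide known negatives and early bleeds expected to be weak into paired aliquots.
2. Heat one of each pair once at 56°C for 30 minutes, then dilute it 1:20.
3. Dilute its unheated partner 1:100.
4. Measure all of them on one plate.
5. Derive IgM and IgG cutoffs separately for each preparation from the matching negatives.
6. Compare how clearly the weak bleeds separate from those negatives.

Clearer separation in the heated set shows that the usual method loses sensitivity. Given that outcome, the group should prepare every bleed that way and assign onset to the first day above the matching heated cutoff.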